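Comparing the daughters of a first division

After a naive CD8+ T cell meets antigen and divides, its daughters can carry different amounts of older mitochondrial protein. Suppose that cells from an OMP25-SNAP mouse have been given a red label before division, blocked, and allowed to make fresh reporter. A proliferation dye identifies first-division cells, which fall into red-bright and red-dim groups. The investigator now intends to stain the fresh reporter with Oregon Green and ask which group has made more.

The answer depends on when the green signal is read. Daughters with little old label also lose new label fastest, as mitophagy delivers it to lysosomes. Loss begins within about 30 to 60 minutes, so an ordinary warm dye washout selectively understates their synthesis, even when both groups share a tube.

Read the cells without that rest. Stain with 5 µM SNAP-Cell Oregon Green for 30 minutes at 37°C, wash twice in cold buffer (five minutes, 4°C), and acquire straight from ice. Confirm that staining clearly exceeds tag-negative and freshly blocked controls, washing again if necessary. For each group, subtract the time-matched tag-negative median from its own median to obtain S(t). Compare synthesis using S(0), remembering that earlier turnover still contributes.

To examine loss, supply parallel aliquots with 20 nM bafilomycin A or vehicle immediately after staining. Calculate S(t)/S(0) after 30, 60 and 120 minutes at 37°C. A green-dim population that develops late and shrinks with bafilomycin indicates clearance.

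This behavior is known from one reporter in recently activated mouse cells, so other systems need their own time course.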